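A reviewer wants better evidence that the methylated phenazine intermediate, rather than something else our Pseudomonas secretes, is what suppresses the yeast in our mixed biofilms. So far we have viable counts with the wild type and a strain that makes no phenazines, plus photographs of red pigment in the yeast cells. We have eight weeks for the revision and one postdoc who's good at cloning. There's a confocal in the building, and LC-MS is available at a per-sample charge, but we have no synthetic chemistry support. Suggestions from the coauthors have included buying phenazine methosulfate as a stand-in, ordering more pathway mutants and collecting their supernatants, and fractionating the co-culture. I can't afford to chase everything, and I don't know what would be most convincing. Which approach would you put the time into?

I'd put the time into phzM and phzS mutants, tested live in your mixed biofilms. Assuming this is P. aeruginosa and the intermediate is 5MPCA, they bracket the step in question. Supernatants could give a false negative because 5MPCA is unstable, and even a phzS mutant grown alone may accumulate very little. This varies between labs, so check yours by LC-MS.

- In weeks one to three, request the mutants in your background or make in-frame deletions, and start a single-copy phzM complement. Verified transposon mutants are the fallback.
- In weeks four to six, compare these with the wild type and phenazine-null strain in at least three independent experiments. Count both organisms, so that poor bacterial growth cannot explain yeast survival.
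- Keep the last two weeks for repeats and writing.

The convincing pattern is that suppression weakens without phzM, returns with complementation, and persists or increases without phzS, which excludes a requirement for pyocyanin. If the postdoc has time, a phzM phzS double mutant shows that suppression in the phzS strain still depends on methylation.

Spend a little on LC-MS of freshly harvested samples to confirm the expected PCA and pyocyanin profiles and look for 5MPCA. Confocal imaging is optional support, and red pigment can interfere with propidium iodide.

If the reviewer insists on cell-free evidence, try filtrate from E. coli expressing phzA-G, phzM and a late-frameshifted phzS against a PCA-only control. Confirm production and establish the dose for yeast first.

Skip fractionation, which would probably recover breakdown products. Phenazine methosulfate makes a cheap supplementary experiment, but only shows what an analogue can do. Word your conclusion as "5MPCA or its derivatives," since genetics cannot separate them.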